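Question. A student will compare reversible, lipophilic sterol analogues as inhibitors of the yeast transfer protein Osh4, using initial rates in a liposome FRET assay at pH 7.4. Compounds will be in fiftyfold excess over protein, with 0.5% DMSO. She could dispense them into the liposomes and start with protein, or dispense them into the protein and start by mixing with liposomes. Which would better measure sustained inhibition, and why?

Model answer. The options differ in whether the inhibitor has met the lipid before timing begins. A molecule that dissolves in both water and membranes divides itself between them. If it first binds a protein in water alone, the later arrival of membranes can lower its free concentration and release the protein. An initial rate then describes a passing state.

Aster domains, which also carry sterols, probably behave this way. Preincubated with excess steroid, they show a lag that grows with dose, followed by rapid transfer, so initial rates overstate lasting inhibition. Exposing liposomes to steroid first nearly removes the lag, and inhibition is incomplete in both orders.

Preloaded Osh4 might likewise make a modest inhibitor appear excellent. The Aster evidence is narrow, however, and cannot establish either a lag or partial inhibition for another protein family.

She should choose the first option, allowing compound and liposomes two minutes together before adding protein. To test the suspicion, she should also preincubate protein with several doses at twenty times final concentration, then add 5 µL to 95 µL of liposomes, matching final composition. Both sets need readings every ten seconds for at least ten minutes. A lag seen only after preloading would support redistribution. Her ranking should use lag-free, protein-last traces at one lipid concentration, with protein-free slopes subtracted.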